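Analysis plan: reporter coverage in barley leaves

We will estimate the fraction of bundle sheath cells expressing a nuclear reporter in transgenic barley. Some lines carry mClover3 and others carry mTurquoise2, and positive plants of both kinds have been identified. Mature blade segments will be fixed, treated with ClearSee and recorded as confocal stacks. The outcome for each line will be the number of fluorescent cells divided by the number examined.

Counting will wait until each reporter passes a retention check, since inadequate fixation can make expressing cells appear negative after clearing. We will borrow starting conditions from rice, which need testing in barley: formaldehyde under cycled vacuum for 1.5 hours for mTurquoise2, and surface scraping followed by three hours for mClover3. Live scraped, newly fixed and cleared portions of one positive leaf will be imaged at identical depth and settings. Wild type will establish background only. If shallow cells dim after clearing, we will revise scraping and fixation before estimating any fractions.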